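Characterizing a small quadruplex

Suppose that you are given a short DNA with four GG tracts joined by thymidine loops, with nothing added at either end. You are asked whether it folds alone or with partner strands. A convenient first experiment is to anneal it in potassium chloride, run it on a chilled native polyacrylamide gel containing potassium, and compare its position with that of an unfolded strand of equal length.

Mobility depends on fold as well as size. Baskets and clockwise chairs outrun unfolded DNA, as compact monomers are expected to. Some other monomer-forming DNAs, with a two-thymidine central loop between outer loops of three, or three and four, trail it slightly and land beside multimers. A band in that position cannot give you a strand count.

Imino protons make the distinction. Record their NMR spectrum, move the sample into D2O, and look again at once and after a night. A two-tetrad monomer loses all of these signals immediately, while a multimer still shows several in the morning. The starting spectrum helps too, since monomers have several peaks above 12.0 ppm and multimers lie mainly below 11.7 ppm.

Remember that an NMR sample may be fifty times as concentrated as a gel sample, and so may contain multimers that the dilute sample largely lacks. Lower DNA and potassium tenfold, one at a time, and the monomer peaks will gain share. Then melt a dilute sample at 0.2°C per minute, watching 295 nm for the hysteresis that points to multimers. Assign strand number from these measurements, and quote the concentrations with it.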